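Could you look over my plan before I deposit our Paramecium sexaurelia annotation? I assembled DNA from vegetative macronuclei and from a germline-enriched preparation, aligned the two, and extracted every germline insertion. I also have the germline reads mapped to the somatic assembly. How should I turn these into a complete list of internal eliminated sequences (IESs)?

Most people would keep insertions whose removal as one TA-bounded piece restores the somatic sequence. Start there, but save the failures. Two IESs a few retained bases apart align as one insertion, and cutting at the outermost TAs also deletes their spacer, so both usually get rejected.

Before depositing, revisit those failures and reassemble uncalled sites where read alignments repeatedly end. Find two nearby somatic TAs, then locate them, with the same spacer, inside the germline segment. Record two IESs if both are TA-bounded, reach about 26 bp, and restore the somatic sequence exactly when removed. Confirm with spanning reads.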